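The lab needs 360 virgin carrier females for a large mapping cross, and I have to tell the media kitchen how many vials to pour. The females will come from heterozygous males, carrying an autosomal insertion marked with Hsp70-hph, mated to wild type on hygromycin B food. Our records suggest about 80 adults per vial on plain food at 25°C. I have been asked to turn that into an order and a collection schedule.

Dividing 80 by four suggests 18 vials, but that assumes every carrier survives. Uninduced Hsp70-hph may protect so poorly that I would collect almost nothing, and weaker food could admit non-carriers. My order therefore depends on getting induction right.

I will budget for 30 minutes at 37°C on days 1, 3, 5 and 7 after setup, with vials three-quarters submerged. That requirement is known from only one insertion, so I will first pilot the cross and non-carriers across doses and vehicle, heated and unheated, with four vials each. Counting through day 21, I will take the lowest dose that eliminates non-carriers while sparing carriers, and confirm by PCR.

Carrier females per vial equal Y × 1/4 × s. Here Y is the heat-shocked vehicle yield, and s is carrier survival, or twice the heated drug-to-vehicle ratio. If Y were 60 and s were 0.9, I would need 360/13.5, or 27 vials, plus spares for missed virgins and infertile crosses. I will order once I have both numbers and collect throughout emergence.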